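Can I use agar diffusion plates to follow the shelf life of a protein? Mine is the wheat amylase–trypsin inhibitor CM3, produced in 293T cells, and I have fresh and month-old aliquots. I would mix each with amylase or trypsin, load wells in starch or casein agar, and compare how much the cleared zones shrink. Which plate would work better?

Probably neither will work, because even fresh protein may leave the zones unchanged. Human-cell CM3 can lack both namesake activities, as can 0.19, CM1 and CM3 from Pichia, whatever the assay format.

Your best-supported target is α-glucosidase. Preincubate it with CM3 dilutions in tubes, add p-nitrophenyl-α-D-glucopyranoside, and compare rates at 405 nm against matched buffer. Evidence for this is limited, so confirm that fresh protein inhibits dose-dependently, using acarbose and a mock purification as positive and negative controls. Then express the surviving activity as 100 × IC50(fresh) / IC50(aged).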